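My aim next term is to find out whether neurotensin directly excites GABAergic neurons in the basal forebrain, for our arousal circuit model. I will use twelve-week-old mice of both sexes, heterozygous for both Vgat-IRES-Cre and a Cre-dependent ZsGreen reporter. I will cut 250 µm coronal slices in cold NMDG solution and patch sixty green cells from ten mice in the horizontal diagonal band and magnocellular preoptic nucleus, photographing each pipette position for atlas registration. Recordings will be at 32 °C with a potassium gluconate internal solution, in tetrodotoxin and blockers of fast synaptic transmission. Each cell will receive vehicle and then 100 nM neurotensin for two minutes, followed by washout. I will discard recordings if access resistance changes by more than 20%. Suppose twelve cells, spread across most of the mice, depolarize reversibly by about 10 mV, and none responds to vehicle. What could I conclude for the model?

A reversible 10 mV depolarization would be hard to blame on drift, especially with stable access resistance and no response to vehicle. Responders spread across most of the mice would rule out one odd preparation. Tetrodotoxin and the synaptic blockers leave some room for signals from glia or spike-independent release, but action on the recorded cell is much the simplest explanation. My photographs will show whether I strayed outside the target nuclei.

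What kind of cell would have responded, though? Green fluorescence tells me that Cre was expressed from the Vgat locus at some point in that cell's history. The reporter then stays on, however weak or brief that expression was. In many regions this is a good guide to conventional GABAergic neurons, but basal forebrain cholinergic neurons can also express Vgat and release GABA alongside acetylcholine, though how often a reporter cross labels them varies from lab to lab. They are intermingled with the other cells in both nuclei, so pipette position cannot separate them, and large GABAergic neurons make soma size unreliable too.

If nearly every cell responded, a cholinergic minority would hardly matter. Twelve of sixty, however, is few enough for that minority to supply every response, and cholinergic neurons here bear neurotensin receptors and are excited by the peptide. They would respond directly, reversibly and across animals, just as I have supposed. I could then add a pathway through GABAergic neurons to the model when the effect belonged to its cholinergic population, with different consequences for cortical arousal.

As planned, I could conclude with reasonable confidence that neurotensin directly depolarizes some Vgat-lineage neurons, but I could not tell whether any were noncholinergic. I will therefore add biocytin to the internal solution and stain the recorded cells for choline acetyltransferase, using neighboring cholinergic cells at the same depth to confirm that the stain worked. The GABAergic connection goes into the model only if clearly negative cells from several mice respond.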